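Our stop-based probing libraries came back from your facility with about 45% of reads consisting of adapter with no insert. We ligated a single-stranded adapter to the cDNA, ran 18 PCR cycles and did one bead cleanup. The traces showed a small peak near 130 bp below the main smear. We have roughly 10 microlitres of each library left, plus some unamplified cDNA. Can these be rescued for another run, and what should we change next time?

Yes, these can very likely be rescued by size selection. The 130 bp peak is almost certainly adapter dimer, usually formed when leftover RT primer ligates to the single-stranded adapter. It looks small because the trace measures mass, and short molecules also cluster preferentially.

I'd run half of each library on a 6 or 8% native TBE polyacrylamide gel, cut from just above the dimer to the top of the smear, elute overnight and precipitate with glycogen. Use the same boundaries throughout, because insert length encodes stop position. Starting at about 150 bp sacrifices inserts under 20 bases, which matters mainly if you used a gene-specific primer. If the libraries are indexed, pooling first reduces losses and makes the cut identical.

Beads are easier if the smear lies mostly above 200 bp. Dilute to 50 microlitres and do two cleanups at 0.8 to 0.9 times the sample volume, accepting some loss of short inserts. Either way, rerun the trace, aim for dimer below about 1% by molarity and quantify by qPCR.

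If recovery is poor or dimer persists, go back to the cDNA, ligating first if necessary. Eighteen cycles can produce heteroduplexes that hide dimer within the smear, so choose the cycle number by qPCR on a small aliquot and stop before the plateau. Check duplication in your existing reads too, because cleanup cannot restore complexity. If the usable 55% is diverse and nearly deep enough, simply sequencing more may be cheapest.

Next time, remove unextended RT primer before ligation, which is the change that matters most. A denaturing gel works well, as does streptavidin capture of cDNA made with biotinylated nucleotides. Use less primer, or more RNA if you have it, and make sure the adapter's 3′ end is blocked. Carry a no-RNA control through the preparation, since it shows exactly where the dimer runs and therefore where to cut.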